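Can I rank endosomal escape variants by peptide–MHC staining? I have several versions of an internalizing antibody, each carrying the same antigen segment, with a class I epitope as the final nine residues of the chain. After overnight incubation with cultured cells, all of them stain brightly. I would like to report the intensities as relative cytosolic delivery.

**Best answer:** Rebuild the cargo first. An epitope that ends the chain can load MHC-I from outside, so your staining may be mostly unrelated to escape. Keep about 15 native residues upstream and add about 13–16 downstream. This tail blocks surface loading and makes presentation depend on cleavage in the cytosol. Tails under seven residues may give no presentation at all. Those lengths come from a single epitope, so try several, and rank your variants using the cargo that stains best after 18 hours at 37 °C while remaining negative after 3 hours at 4 °C.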